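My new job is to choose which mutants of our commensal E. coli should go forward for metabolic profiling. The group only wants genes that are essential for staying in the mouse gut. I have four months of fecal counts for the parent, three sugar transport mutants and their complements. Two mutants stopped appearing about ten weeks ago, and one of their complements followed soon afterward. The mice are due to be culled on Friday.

My shortlist depends on those mutants really being gone, and so far I only know that they stopped shedding detectably. After ten blank weeks, gut contents could still hold 10 to 100 times the fecal limit. I might call a gene essential when it matters in only one region, or reject a good candidate whose complement matches the parent internally.

So I need samples from every mouse on Friday. I will take a last pellet, then separate contents from the proximal small intestine, ileum, cecum and colon. Each gets weighed, homogenized, diluted and spread on our usual selective agar. CFU/g equals colonies × dilution factor × suspension volume ÷ (plated volume × mass), and one colony gives that sample's limit.

Hidden carriage is not well characterized, so I will pair pellets with segments and verify colonies wherever they disagree, using a chromosomal marker to check for plasmid loss.

Then I will rank genes by internal defect and rescue, segment by segment, listing regional defects separately. Without those samples, I can rank only shedding duration.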